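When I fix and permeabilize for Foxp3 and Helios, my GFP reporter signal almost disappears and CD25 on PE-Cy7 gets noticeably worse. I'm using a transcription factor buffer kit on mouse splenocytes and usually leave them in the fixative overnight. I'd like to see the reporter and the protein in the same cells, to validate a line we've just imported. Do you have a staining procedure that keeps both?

Add a short formaldehyde fixation before the kit, and drop the overnight step. Transcription factor buffers permeabilize as they fix, so soluble GFP leaks out before it is crosslinked. Long fixation also damages PE-Cy7.

Stain with a fixable viability dye, Fc block and surface antibodies, then wash. Resuspend thoroughly in 2% methanol-free formaldehyde in PBS for 15 to 20 minutes at room temperature. Wash twice, give the cells 30 minutes in the kit fixative at 4°C, and wash twice in perm buffer. Stain Foxp3 and Helios in perm buffer for 45 to 60 minutes at room temperature, wash and acquire, keeping everything dark throughout. If you need an overnight pause, leave the fixed, washed cells in FACS buffer at 4°C.

Prefixation can cost some Foxp3 signal, so split one spleen first and compare 1% and 2% for 5 and 20 minutes. Include an unfixed aliquot for the true GFP frequency, a kit-only aliquot for the best Foxp3 staining, and identically treated wild-type cells for green background. Choose the mildest condition that keeps GFP resolved.

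If GFP remains dim, add an Alexa Fluor 488 anti-GFP antibody with the intracellular stain. You still need the prefix, since the antibody can only detect retained protein. If Foxp3 is weak instead, stain overnight in perm buffer at 4°C. Should CD25 stay poor, move it to PE, APC or BV421, and in any case fix your compensation controls the same way as the samples.

The fallback is to sort live GFP-positive and GFP-negative CD4 cells, then stain each fraction for Foxp3 with the standard kit, which validates the line without GFP having to survive. Assuming this is a Foxp3 reporter, expect over 90% of GFP-positive cells to stain. For a knock-in at the X-linked locus, use males or homozygous females, because heterozygous females report in only about half their Tregs.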